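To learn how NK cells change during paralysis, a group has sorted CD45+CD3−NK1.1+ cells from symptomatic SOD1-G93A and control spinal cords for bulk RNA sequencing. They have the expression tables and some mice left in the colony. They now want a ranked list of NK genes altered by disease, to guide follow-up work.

Each gene's measured abundance is a weighted average:

E = (1 − m)L + mM

Here L and M are lymphoid and myeloid expression, and m is the myeloid share of RNA. Disease can raise m, because microglia and F4/80+ macrophages can become NK1.1-positive, with microglial Klrb1c upregulation supporting true expression. E then shifts even when L is unchanged.

Before ranking genes, sort again, excluding CX3CR1+ and F4/80+ myeloid cells and requiring NKp46 and CD49b. This may not affect every colony, since reports differ, so also test Klrb1c in the excluded cells.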